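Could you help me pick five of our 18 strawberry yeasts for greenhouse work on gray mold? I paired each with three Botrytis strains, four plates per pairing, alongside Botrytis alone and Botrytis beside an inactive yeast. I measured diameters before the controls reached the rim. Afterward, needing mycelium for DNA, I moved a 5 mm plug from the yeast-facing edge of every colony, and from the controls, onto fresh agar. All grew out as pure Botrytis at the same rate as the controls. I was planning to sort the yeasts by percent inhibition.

Sorting by inhibition is right for these data. That ranking misleads when some candidates kill the fungus and others only hold it back, because a colony can expand and then die, leaving a killer with an ordinary score. The way to tell is to move the remaining mycelium to fresh medium, and your DNA cultures did exactly that. Every plug from all three strains recovered fully, so there is no sign of killing for the diameters to conceal.

1. For each plate, calculate inhibition as 100 × (C − T)/C. C is the mean diameter of that Botrytis strain alone, and T is its diameter beside the yeast.

2. Check that the four replicates agree, then tabulate their mean and spread separately for each strain. Repeat any erratic pairing that could change your choice.

3. Do the same calculation for the inactive yeast. Even a harmless neighbor can take a fifth or so off the diameter, so use your own value for each strain as the baseline a candidate must beat.

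4. Rank the yeasts on inhibition across strains, favoring those that clearly exceed the baseline on all three. Treat differences smaller than the scatter among replicates as ties.

5. Confirm the identity of the leaders and check their safety for plants and people. Replace any doubtful isolate with the next in line.

6. Take the best five into the greenhouse, ideally against a natural, mixed Botrytis population, and include untreated plants.

You need no further survival assay before choosing. Describe the effect as reversible growth suppression of these strains on this medium. Such yeasts may protect fruit well, but the greenhouse will have to establish that, since performance on agar does not always carry over and plates cannot reveal a yeast that works by inducing the plant's defenses.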